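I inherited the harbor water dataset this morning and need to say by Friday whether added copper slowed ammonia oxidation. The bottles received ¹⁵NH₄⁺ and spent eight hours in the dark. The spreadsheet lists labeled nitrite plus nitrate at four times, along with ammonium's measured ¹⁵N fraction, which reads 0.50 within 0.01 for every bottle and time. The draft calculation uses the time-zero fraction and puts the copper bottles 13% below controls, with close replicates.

Could the divisor be creating this gap? It could if regeneration were feeding unlabeled ammonium into the copper bottles faster than into the controls. Their label fraction would then sink further, and close replicates would tell me nothing about that bias.

But the fraction was measured throughout, and it held steady in both groups. Its time average equals its starting value, so there is nothing to correct. I'll divide each bottle's product ¹⁵N slope by 0.50, compare treatments as planned, and report the decrease under copper with its uncertainty.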